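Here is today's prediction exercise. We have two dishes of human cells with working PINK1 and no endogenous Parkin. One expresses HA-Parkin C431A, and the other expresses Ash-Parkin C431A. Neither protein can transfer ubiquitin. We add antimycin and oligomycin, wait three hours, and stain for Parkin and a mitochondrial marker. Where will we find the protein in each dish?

Ask first whether the tag self-associates. HA does not, so that mutant stays largely cytosolic, unable to deposit the ubiquitin that amplifies recruitment. Ash oligomerizes, so expect that mutant on mitochondria, probably because each molecule catching phospho-ubiquitin brings companions. Even dimeric GST suffices.

The evidence comes from one overexpressing cell line, so compare wild type and mutant under both tags, and check that A320R, which disrupts phospho-ubiquitin binding, removes the rescue. Use HA to ask whether catalysis matters. Use Ash, with tetrameric Azami-Green on an E2, to capture transient partnerships as foci.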